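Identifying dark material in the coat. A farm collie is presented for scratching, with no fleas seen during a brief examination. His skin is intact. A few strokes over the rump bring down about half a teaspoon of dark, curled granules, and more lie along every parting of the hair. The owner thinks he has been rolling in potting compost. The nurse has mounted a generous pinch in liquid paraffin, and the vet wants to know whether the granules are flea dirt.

The usual course is to examine the mount microscopically, and its weakness is that one or two fragments of flea dirt can pass unnoticed among other debris. When a dog yields almost nothing and any trace would alter treatment, half of the dry sample should therefore go on wet blotting paper, with a positive from either test accepted.

This collie, however, has supplied granules by the spoonful. If they are flea dirt, the slide will hold many examples, and overlooking a few will not change the answer. At this level of contamination either test normally suffices, so proceed with the slide already made.

Lower the condenser, set a moderate light and work across the coverslip in rows at ×40 total magnification. Flea dirt appears as dark red, comma-shaped or rounded particles, whereas compost consists largely of irregular brown plant fragments and grit. Note any mites or eggs along the way. If the characteristic red particles are there, report flea dirt and begin flea control. No second test is needed to confirm them.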